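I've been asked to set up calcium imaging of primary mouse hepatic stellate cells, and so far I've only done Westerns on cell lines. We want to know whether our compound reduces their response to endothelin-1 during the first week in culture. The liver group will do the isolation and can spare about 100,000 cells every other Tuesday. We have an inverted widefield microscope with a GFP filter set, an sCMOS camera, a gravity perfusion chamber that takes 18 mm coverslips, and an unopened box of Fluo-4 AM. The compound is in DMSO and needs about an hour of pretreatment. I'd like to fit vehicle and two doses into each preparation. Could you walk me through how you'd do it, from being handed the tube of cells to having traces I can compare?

I'd plate nine coverslips per preparation, three each for vehicle and both doses, and image on Friday, day three. Keep that day fixed, because stellate cells activate throughout the first week. Practice beforehand on a cell line with ATP.

On Tuesday, count viable cells and seed 10,000 in an 80 µL drop on each collagen-coated coverslip in a 12-well plate, using DMEM with 10% serum and antibiotics. Let them attach for two to three hours, gently add 1 mL, and change the medium on Wednesday.

On Friday, stagger coverslips about 25 minutes apart, alternating conditions. Dissolve Fluo-4 AM to 1 mM in dry DMSO. Load at 2 µM with 0.02% Pluronic in HEPES-buffered saline containing calcium and glucose for 30 minutes at room temperature in the dark, then wash and rest for 30 minutes. Including compound in both steps provides your hour of pretreatment. Keep it in the perfusate too, with matched DMSO, ideally 0.1% or less.

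Use the GFP filters, a 20x objective, dim light and roughly 100 ms exposures once a second, with identical settings throughout. Perfuse at 1 to 2 mL per minute, recording one minute of baseline, four of freshly diluted 10 nM endothelin-1, then 5 µM ionomycin as a positive control. Stimulate each coverslip only once, since endothelin barely washes off, and clean the chamber thoroughly between runs. Spend the first preparation testing 0.1 to 100 nM and adopt a submaximal dose, because saturation can hide inhibition. If responses are weak, try day six.

In Fiji, outline the cells, using their lipid droplets in brightfield to identify them. Subtract background and plot each cell's change in fluorescence divided by its baseline. Compare peak, area under the curve and percentage responding across at least three or four preparations, treating each preparation as one replicate. Check raw baselines too, since a compound that fluoresces or raises resting calcium can falsely look inhibitory after normalization.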